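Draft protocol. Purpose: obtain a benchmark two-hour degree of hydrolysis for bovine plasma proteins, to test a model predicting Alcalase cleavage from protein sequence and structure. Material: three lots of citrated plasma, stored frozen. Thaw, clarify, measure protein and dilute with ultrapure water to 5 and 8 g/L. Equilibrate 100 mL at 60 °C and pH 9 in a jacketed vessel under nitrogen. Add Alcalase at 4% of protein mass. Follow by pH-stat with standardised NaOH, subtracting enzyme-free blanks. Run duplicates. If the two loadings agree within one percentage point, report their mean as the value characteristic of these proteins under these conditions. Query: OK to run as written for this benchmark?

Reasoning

The titration itself looks sound. At pH 9 and 60 °C, newly released amino groups are mostly deprotonated, so base consumption tracks cleavage well. Nitrogen limits carbon dioxide uptake, and the blanks should cover most drift from plasma bicarbonate. Heating will alter protein structure, but that belongs to the stated conditions.

The enzyme, however, meets everything else in the plasma. Protease inhibitors could capture some of it, although hot alkaline equilibration should weaken them. Citrate survives that treatment. After roughly tenfold dilution, I expect one to two millimolar citrate against only a few tenths of a millimolar total calcium, and ultrapure water adds none. Alcalase is a subtilisin stabilised by bound calcium, so losing calcium to citrate should favour unfolding and self-digestion over two hours at 60 °C. The curve could flatten because the enzyme is dying, which the model would mistake for a lack of cleavable bonds.

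Would the two loadings reveal this? Probably not, because citrate, calcium, inhibitors and enzyme all scale with protein. Free calcium is set largely by the ratio of calcium to citrate, so it would be similarly low in both vessels. Both loadings, and all three lots, could agree closely on the same depressed value, and enzyme-free blanks would show nothing.

I would not run it as written for this benchmark. I am sure that agreement cannot exclude this bias, and think an underestimate is likely, though its size is uncertain. I would dialyse the plasma against dilute saline to remove citrate and bicarbonate, then add about 2 mM calcium chloride to samples and blanks after heat equilibration, when clotting should no longer be a problem. I would also assay enzyme activity just after addition and at two hours against a plasma-free reference, reporting the mean as characteristic of the proteins only if activity is largely retained.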